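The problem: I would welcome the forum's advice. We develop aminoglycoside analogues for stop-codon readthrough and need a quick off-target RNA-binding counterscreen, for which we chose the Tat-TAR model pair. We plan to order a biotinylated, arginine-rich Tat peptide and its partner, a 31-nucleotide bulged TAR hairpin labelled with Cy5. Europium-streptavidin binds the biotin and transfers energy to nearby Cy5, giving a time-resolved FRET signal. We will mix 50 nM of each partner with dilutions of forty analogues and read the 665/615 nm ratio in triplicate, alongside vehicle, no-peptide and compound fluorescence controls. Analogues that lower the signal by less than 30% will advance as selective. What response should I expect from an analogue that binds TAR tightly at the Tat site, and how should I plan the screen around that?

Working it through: My first expectation is that a tight binder displaces Tat and lowers the ratio. But the signal reports whether Cy5 is near europium, so I need to ask whether losing the bulge actually makes the peptide leave the RNA.

Optical interference seems unlikely to hide displacement, since aminoglycosides generally lack relevant chromophores and compound fluorescence is controlled. Streptavidin can hold several complexes, so the remaining acceptors might sustain emission as others leave. However, donor emission would recover, and the ratio should still fall.

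The peptide itself troubles me more. It is a polycation, and I know that arginine-rich Tat peptides bind RNA well beyond their preferred site. Streptavidin also gathers them into a more highly charged cluster. With the bulge occupied, that cluster could still grip the stem or loop. The whole hairpin is only about four or five nanometres long, within the transfer range of europium and Cy5, so a relocated peptide could give much the same signal. It could even give more if the dye ends up closer.

Would the analogue's own positive charge prevent this? At high concentrations it probably would, by coating the RNA. But the decrease would then partly rank charge, and a compound occupying one site tightly could look cleaner than a weak, highly charged binder. Using 50 nM partners adds resistance to competition if their dissociation constant is much lower. Vehicle and no-peptide wells reveal none of this.

I therefore would not count on a 30% decrease. A tight binder could give a shallow fall, no change or a rise. I cannot tell how likely that is without knowing the salt and peptide loading, but it is a serious risk when an unchanged signal earns advancement.

I would drop the 30% rule as proof of selectivity and use FRET only to flag displacers. Every apparent negative, including any that raises the ratio, should advance only after a peptide-free binding measurement, such as thermophoresis with the same Cy5-TAR and neomycin as a positive control.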